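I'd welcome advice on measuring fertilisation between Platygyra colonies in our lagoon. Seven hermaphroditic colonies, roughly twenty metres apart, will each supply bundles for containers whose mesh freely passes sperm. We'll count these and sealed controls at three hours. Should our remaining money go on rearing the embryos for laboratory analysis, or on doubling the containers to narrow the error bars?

Most people would ask whether the containers keep sperm out, but your mesh answers that.

I'm more concerned about reading a shared endpoint as evidence of one process. A second process pushes the estimate upward, and replication only makes the wrong number more precise. Spectroscopists face this when they attribute all of an amide band's disappearance to hydrogen bonding, although light-generated radicals also reduce it, probably by associating with neutral molecules.

Your eggs arrive wrapped up with their parent's sperm, whereas a neighbour's may never reach them. You could thus measure a few percent "outcrossing" that is selfing throughout, even with controls at zero. Controls read at three hours can miss late selfing, probably because the barrier fades with age, though this is thinly documented.

Pay for rearing, and make the analysis genotyping, since nothing else establishes paternity. Add a six-hour count, isolate embryos by four cells and grow them for about 36 hours. Type larvae, donors and gravid neighbours at several hundred SNPs, with selfing allowed. If none of n larvae is outcrossed, give roughly 3/n as that fraction's 95% upper limit, noting that few mothers make it optimistic.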